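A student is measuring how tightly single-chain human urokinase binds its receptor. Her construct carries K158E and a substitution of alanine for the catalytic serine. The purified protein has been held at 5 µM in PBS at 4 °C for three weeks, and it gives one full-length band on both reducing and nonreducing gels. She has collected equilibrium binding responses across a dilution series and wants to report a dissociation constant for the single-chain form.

Question 1. Under what circumstances would refrigerated K158E cease to be purely single-chain?

Answer. With a working catalytic site, urokinase appears able to cleave the mutant after residue 158, despite its resistance to plasmin. The evidence is limited, but the product can mimic intrinsic zymogen activity. Such protein belongs in 10 mM benzamidine, which is removed by size exclusion right before an immediate assay.

Question 2. Does this student's stock require that treatment?

Answer. It does not, because it lacks the catalytic serine. Even a cleaved molecule would be unable to cut its neighbors, so there is no urokinase activity for benzamidine to inhibit. Proteolysis would require a foreign enzyme, and her gels show no sign of one.

Question 3. How should she obtain the constant?

Answer. She should analyze her existing data in the ordinary way. After subtracting the reference response, she fits R = Rmax × C / (KD + C), where R is the equilibrium response, Rmax is the response at saturation, and C is free urokinase concentration. She then inspects the residuals and reports KD with its uncertainty.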